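A sensor chemist would naturally assume that testing every DNA probe at one temperature reveals the best. Yet a probe can bind its target and stay silent at that temperature, while signalling well at another. Temperature probably changes how it is folded before binding.

A fish biologist likewise injects every DNA construct into the egg's cytoplasm. Two constructs can tie there, although one makes far more protein in yolk, perhaps because its promoter is particularly active in the surrounding layer.

The mechanisms differ, but each time the chosen condition conceals a candidate's ability.

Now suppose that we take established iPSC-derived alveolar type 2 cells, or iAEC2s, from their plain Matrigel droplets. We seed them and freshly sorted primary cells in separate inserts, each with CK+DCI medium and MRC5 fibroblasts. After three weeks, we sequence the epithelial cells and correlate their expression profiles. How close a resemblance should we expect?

We again have unlike candidates in one environment, and the one further from home should suffer. Our equivalent of the temperature or injection site is three weeks with fibroblasts, which suits the primary cells. So expect less resemblance than the iAEC2s are capable of.

No analogy tells you what changes. That comes from lung cell work, so far in one line: within a week, the fibroblasts depress SFTPC, a defining surfactant gene, and some iAEC2s become KRT17-positive transitional cells.

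We can't just choose a better shared condition by dropping the fibroblasts, because primary cells need them in this medium. So keep them for the primary organoids, and benchmark the iAEC2s feeder-free. Give the organoids about 21 days and the faster iAEC2s about seven, timing the starts so that both are equally confluent on capture day.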